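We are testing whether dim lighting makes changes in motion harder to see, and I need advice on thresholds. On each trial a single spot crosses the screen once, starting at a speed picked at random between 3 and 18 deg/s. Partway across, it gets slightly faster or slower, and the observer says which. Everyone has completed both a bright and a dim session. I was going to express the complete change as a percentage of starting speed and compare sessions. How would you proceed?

Fit the probability of answering "faster" against the complete signed change, (v_after − v_before)/v_before, just as you propose. Use a cumulative Gaussian for each observer at each light level. Its midpoint measures bias, and half the distance between its 25% and 75% points gives the threshold.

A different scale is needed when people choose between two intervals, one steady and one stepping symmetrically across that steady speed. They can then compare final speeds, which differ by half the step, so the complete change overstates their threshold relative to ordinary discrimination. Your trials contain one sweep, leaving no second interval to consult. Its unpredictable starting speed also makes a remembered standard of little use. The change itself is what your observers must judge, and there is nothing to halve.

Next, take the logarithm of each person's dim threshold divided by their bright threshold. Calculate the mean and its confidence interval, then transform back. If that interval lies above 1, conclude that dim lighting raised thresholds in this task. Report any shift in bias separately, so readers can distinguish it from lost precision.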